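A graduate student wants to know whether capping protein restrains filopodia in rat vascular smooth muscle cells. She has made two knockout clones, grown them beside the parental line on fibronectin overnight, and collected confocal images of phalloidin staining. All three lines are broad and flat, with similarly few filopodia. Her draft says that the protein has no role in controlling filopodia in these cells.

**1. Do the images support her sentence?**

They support only "no increase on fibronectin." Fibroblasts lacking capping protein can build extra stress fibers and focal adhesions on that coating, yet make numerous filopodia where they grip poorly. Whether smooth muscle does likewise needs testing.

**2. Which experiment would settle it?**

She must vary adhesiveness, seeding all three lines sparsely on bare glass, poly-L-lysine and fibronectin in identical serum. She should fix gently at the earliest time when every line has attached and parental spreading is stable, then count filopodia in projected phalloidin stacks. For each surface, she subtracts the parental mean from each clone's mean. An excess confined to the weakly adhesive surfaces indicates that fibronectin concealed the phenotype.

**3. How can she check that interpretation?**

Large vinculin-stained adhesions and dense stress fibers in the knockouts on fibronectin would support it. Movies on the other surfaces should show projections growing outward, since a withdrawing edge leaves similar-looking retraction fibers. Her revised sentence must name the substrates.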